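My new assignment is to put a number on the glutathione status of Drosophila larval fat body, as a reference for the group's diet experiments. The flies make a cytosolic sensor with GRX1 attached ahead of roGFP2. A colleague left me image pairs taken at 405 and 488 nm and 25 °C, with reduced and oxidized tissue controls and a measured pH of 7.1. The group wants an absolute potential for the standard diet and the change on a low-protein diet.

I should calculate with the fusion's own midpoint, taking −290 mV unless I can titrate our construct. My reflex would have been −280 mV, on the grounds that an enzyme only hastens equilibrium. But that reasoning says nothing about what tethering a domain does to the fluorescent protein, which may be strained enough to change its disulfide stability. Borrowing the free protein's value would leave our reference about 10 mV too oxidizing. The dietary difference would survive, since both groups carry one construct.

The strain explanation is unproven and the shift is not widely confirmed, so a titration is worth my time, especially if our linker is unusual. I would run the purified fusion beside free roGFP2 in a degassed series of reduced and oxidized DTT at pH 7.0, allowing 2–3 hours. Each buffer's potential is −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV.

For both solutions and tissue, I need to remove background, form the 405/488 ratio R, and work out OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Here k is the oxidized 488 nm signal divided by the reduced one. I must obtain it and the H₂O₂ and DTT endpoints separately for each setting.

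Fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)] to the solutions gives my midpoints, and I expect the fusion's to be the more negative. The same expression then converts the tissue values, less 59.16 × (pH − 7), which is 5.9 mV for us. With −290 mV, half-oxidized sensor would mean about −296 mV.

This sensor covers about 30 mV on either side of its midpoint, or roughly 10–90% oxidation. If the poor diet pushes it toward the top, I will ask for a repeat with GRX1-roGFP2-iL, using that fusion's −243 mV. Every potential I hand over will carry its midpoint and pH.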